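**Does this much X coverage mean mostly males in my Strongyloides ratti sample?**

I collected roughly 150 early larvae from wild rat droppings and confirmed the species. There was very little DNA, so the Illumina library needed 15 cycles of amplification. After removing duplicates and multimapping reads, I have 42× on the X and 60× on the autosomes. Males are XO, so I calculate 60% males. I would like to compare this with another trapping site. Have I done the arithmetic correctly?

**Accepted answer**

Your read counts reflect both how many chromosomes went into the tube and how well their fragments amplified. Very AT-rich fragments often amplify poorly, and the *S. ratti* X is 19.7% GC against 22% for the autosomes. That small gap is the suspected reason why purely XX material can give a ratio of about 0.68. Your 0.70 is therefore compatible with no males at all, and your read filters cannot restore the missing fragments.

Prepare replicate libraries from infective larvae, which are all XX. Copy your pool's input amount, enzyme, 15 cycles, platform and filtering. Take their average X:autosome ratio as b and, assuming equal DNA per larva, use:

male fraction = 2(1 − 0.70/b).

Borrowing b = 0.68 provisionally gives −6%, which is effectively zero, since a 5% baseline error is worth about ten percentage points here. However, that baseline rests on little evidence, and not every lab sees the same deficit. Check it with your own controls before comparing sites.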